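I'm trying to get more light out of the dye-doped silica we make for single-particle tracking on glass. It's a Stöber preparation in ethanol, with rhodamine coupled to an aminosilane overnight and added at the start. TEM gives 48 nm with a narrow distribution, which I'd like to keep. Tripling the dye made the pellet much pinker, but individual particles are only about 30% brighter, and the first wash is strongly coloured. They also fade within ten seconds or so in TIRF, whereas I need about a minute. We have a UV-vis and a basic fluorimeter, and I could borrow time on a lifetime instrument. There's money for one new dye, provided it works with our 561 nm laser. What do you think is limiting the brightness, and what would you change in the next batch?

Self-quenching is my best bet, with incomplete coupling explaining the coloured wash. Compare washed batches at matched dye absorbance, subtracting scatter. Weaker emission with a shorter lifetime or stronger blue absorption shoulder indicates quenching.

Buy ATTO 565 NHS ester for its photostability and return to your original loading. Couple it overnight in anhydrous DMSO with roughly tenfold excess aminosilane. Keep ammonia, water and total TEOS unchanged, but reserve a fifth of the TEOS for a protective dye-free shell, added slowly. Recheck the size by TEM.

Dye alone may not give you a minute, so try your existing particles at a third of the laser power, illuminating only during exposures. If your sample allows, add glucose oxidase, catalase and glucose with 1 to 2 mM Trolox in a sealed, well-buffered chamber.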